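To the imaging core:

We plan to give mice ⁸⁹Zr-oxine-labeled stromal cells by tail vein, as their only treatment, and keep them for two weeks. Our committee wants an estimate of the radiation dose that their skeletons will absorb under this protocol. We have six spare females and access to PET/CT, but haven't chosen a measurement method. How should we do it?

Days of following a label give it time to part from its source, and that can misdirect attribution. In single-cell secretion assays, antibody drifting between capture particles makes idle cells look active. Similarly, zirconium from dead cells collects in bone, so homing studies give deferoxamine before injection and throughout imaging.

That error, however, requires you to translate activity into cells. You want absorbed dose, and a decay deposits the same energy whether or not the atom is in a living cell. Released zirconium belongs in your answer.

Use ordinary serial PET/CT, without a chelator. Scan at about 2, 24, 72, 168 and 336 hours, outline the skeleton and other source organs, integrate their activity without decay correction, and apply a mouse dosimetry model.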